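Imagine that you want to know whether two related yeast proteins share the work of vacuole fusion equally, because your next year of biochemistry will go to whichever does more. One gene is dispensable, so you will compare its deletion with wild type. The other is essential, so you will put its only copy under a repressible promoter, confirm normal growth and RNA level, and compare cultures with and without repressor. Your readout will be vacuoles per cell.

Look at where your two comparisons begin. The deletion is measured from wild type. The knockdown is measured from an engineered strain, and that strain may already have fragmented vacuoles. Any such fragmentation vanishes from your estimate, and you could spend your year on the wrong protein.

You will object that growth and RNA were normal. So they are in Candida albicans living on one repressible copy of ARF2, and those cells form hyphae only about a third as often as they should, with no repressor present. We know this for one gene, so for yours it is something to test.

Put the essential gene back into the conditional strain with its own promoter and terminator. Count vacuoles in that strain, the conditional strain and the parent, with and without a dose that lowers the RNA but largely spares growth.

Now read the untreated counts. If they match the parent, your baseline was fair. If they differ and the added copy doesn't help, inspect your strain and constructs. If it rescues, include that starting defect, and put both genes on the wild-type scale before choosing your protein.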